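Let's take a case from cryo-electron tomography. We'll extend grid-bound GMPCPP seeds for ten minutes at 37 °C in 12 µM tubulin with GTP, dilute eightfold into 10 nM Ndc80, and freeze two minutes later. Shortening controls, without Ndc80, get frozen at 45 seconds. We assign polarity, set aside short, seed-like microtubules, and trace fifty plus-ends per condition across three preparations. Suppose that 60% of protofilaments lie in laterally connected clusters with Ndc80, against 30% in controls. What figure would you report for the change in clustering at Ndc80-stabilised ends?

The arithmetic is simple, so the issue is whether the two sets of ends represent the states being compared. Eightfold dilution leaves 1.5 µM tubulin, too little to sustain growth. Unprotected microtubules should lose their caps within seconds to tens of seconds and then shorten rapidly.

The unequal freezing times deserve consideration first. Ten minutes of growth gives extensions of roughly several to ten micrometres, which can disappear in well under a minute once shortening begins. Controls must therefore be frozen early, whereas persistence at two minutes identifies stabilised ends. For timing alone to explain the result, clustering would have to double with time since dilution. Shortening ends continually shed and renew their curled protofilaments, so such ageing is unlikely. A few controls might not yet have begun shortening, but they should be a minority by 45 seconds.

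A second risk is mistaking exposed GMPCPP seeds for Ndc80-stabilised ends. Seeds survive dilution unaided and could have a different end structure, so a large contribution would distort the comparison. Setting aside short, seed-like microtubules addresses this directly, and the occasional misclassification could not plausibly account for 30 percentage points. Selecting survivors does mean that the figure describes stabilised ends rather than every end initially exposed to Ndc80, but that is the population in question.

The figure to report is a rise from 30% to 60% of protofilaments in clusters, which is 30 percentage points, or twofold, at Ndc80-stabilised plus-ends relative to shortening controls. It should be accompanied by the two freezing times and an interval calculated with ends grouped by preparation. No correction is needed, although the figure does not by itself show whether clustering causes stabilisation or follows from it.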